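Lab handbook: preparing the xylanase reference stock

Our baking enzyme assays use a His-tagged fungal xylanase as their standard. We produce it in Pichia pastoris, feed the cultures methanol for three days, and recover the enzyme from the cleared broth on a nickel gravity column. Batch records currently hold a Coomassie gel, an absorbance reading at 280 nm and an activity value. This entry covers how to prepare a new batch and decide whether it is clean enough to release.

A gel record arises from staining protein, and Pichia secretes few proteins of its own, so batches readily look pure. However, methanol-induced cultures can also yield a yellow pigment that attaches to the product. It goes unreported by the gel and withstands both imidazole and concentrated salt. The key treatment is the detergent lauryldimethylamine N-oxide (LDAO), applied while the protein is on the resin. Its use rests on a few nanobodies, so verify it for xylanase.

1. Dialyze the broth against PBS so that the tag binds efficiently. Redissolved ammonium sulfate pellets may bind poorly.
2. Load two small Ni-NTA columns. One will skip LDAO, showing whether treatment is needed and whether it harms the enzyme.
3. Prepare buffer A (20 mM Tris, 150 mM NaCl, pH 8.0). Run 20 column volumes (CV) of A plus 20 mM imidazole to remove weakly bound proteins.
4. **Give the test column 20 CV of A plus 1% LDAO.** This is the step that detaches pigment. Do not swap detergents, since Triton X-100 is ineffective and Empigen helps only modestly.
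5. **Follow with 30 CV of A alone** to flush out LDAO. Measure any remainder if the assay is sensitive to detergent.
6. Recover the enzyme with A plus 300 mM imidazole.
7. Match the eluates' protein concentrations and take full spectra, blanking with elution buffer. A broad band around 400 nm indicates pigment. A passing sample is colorless, with nothing detectable at 350–500 nm.
8. Run the LDAO wash on a gel and assay both eluates, to catch loss or inactivation. If activity drops, try 0.1–0.5% LDAO and rescan, because these strengths are unproven.

Omit LDAO from the full batch if the control already passes. If the enzyme cannot tolerate it, try hydrophobic interaction chromatography, or cation exchange provided the enzyme is stable below its isoelectric point. The spectral criterion is unreliable for proteins with their own chromophores.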